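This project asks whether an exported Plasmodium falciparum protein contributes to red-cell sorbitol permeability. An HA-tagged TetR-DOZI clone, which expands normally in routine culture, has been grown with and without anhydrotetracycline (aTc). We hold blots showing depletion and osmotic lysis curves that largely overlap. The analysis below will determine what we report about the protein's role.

We will add stage-matched unmodified parent cultures, with and without aTc, to repeat assays, because normal expansion does not establish normal permeability. Overlapping curves could represent two impaired arms.

Permeability will be P = 1/lysis half-time. We will first estimate B = P(clone, +aTc)/P(parent, +aTc), followed by W = P(clone, −aTc)/P(clone, +aTc). Provided aTc does not affect the parent, B × W gives the fraction of normal permeability retained. All three will carry confidence intervals. Low B with W near one will be reported as pre-existing impairment, leaving the requirement for the protein unresolved.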